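**When intended inhibitors raise the rate**

When screening substrate-like peptides as enzyme inhibitors, it is usual to preincubate enzyme with candidate. With purified Arabidopsis plant cysteine oxidase 4 (PCO4), six minutes with an unreactive substrate mimic gives initial rates several times those of enzyme held without it. A screen using only preincubation would label these peptides strong activators, without revealing whether that depends on the protocol.

When PCO4 meets mimic and substrate together, enhancement is under twofold or absent. Order of addition is a likely reason for the difference, though not an established one, and running both orders side by side will settle it.

**Activation or protection of PCO4**

Binding without turnover probably shifts PCO4 into a more active conformation. Alternatively, bound mimic may protect dilute enzyme from losing activity during the wait. A control that also waits cannot distinguish these.

**Running both orders**

Prepare a double-strength enzyme mix containing FeSO4 and ascorbate, and a double-strength substrate mix containing TCEP. Put 400 µM candidate in the enzyme mix for preincubation, or in the substrate mix for simultaneous addition. Hold for six minutes at 25 °C, then combine equal volumes. Final concentrations are 0.1 µM enzyme, 20 µM substrate, 200 µM candidate, 20 µM FeSO4, 1 mM ascorbate and 5 mM TCEP, at pH 8.

Divide each initial rate by that of its own vehicle control. Matching ratios mean that order does not matter for that candidate. Judge enhancement against unrelated peptides at 200 µM, which can raise rates modestly themselves.

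Also assay freshly diluted enzyme immediately, with and without mimic. If enzyme preincubated with mimic beats both of these and the held control, that points to real activation. If it only approaches fresh enzyme while the held control falls, protection is enough to explain the gain, and the holding conditions need fixing.

**Beyond PCO4 and its mimics**

The effect holds for mimics of the substrate RAP2.12 at tenfold excess over substrate. Don't assume that it carries over to related enzymes, other substrate sequences or small molecules, or that an enhancing mimic is a hidden inhibitor. Preincubation remains right when both orders agree, or when prior exposure is what you are studying.

**Choosing the screening order**

Before committing to a screen, run a few mimics in both orders alongside fresh enzyme. If held enzyme loses activity, fix that first. If preincubation still raises rates, try simultaneous addition as the first remedy, but keep preincubation as a separate condition, because simultaneous addition alone could miss slow binders.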